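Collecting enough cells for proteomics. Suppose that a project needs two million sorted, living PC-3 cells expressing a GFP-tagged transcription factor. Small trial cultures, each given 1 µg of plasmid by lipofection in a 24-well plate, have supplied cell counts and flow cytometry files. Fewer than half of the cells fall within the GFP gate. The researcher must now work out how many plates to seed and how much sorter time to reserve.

Titrate the plasmid far downward, keeping the lipid volume fixed, before calculating any plate numbers. Multiplying up from the trial cultures would lock in a dose that may be well past the optimum. PC-3 takes up DNA readily, but it also detects that DNA and mounts an interferon response, which probably suppresses expression. A tenth of the standard dose can give substantially more positive cells, perhaps one and a half times as many or better.

Seed 50,000 cells per well and transfect triplicates with 1, 0.5, 0.25, 0.1 and 0.05 µg plasmid, each with 2.75 µL Lipofectamine LTX. The likely working dose is 0.1 µg. Its ratio of 27.5 µL per µg looks unusual but needs no correction. Do not make up the missing mass with empty vector, because carrier is also foreign DNA. That precaution is reasoned rather than tested.

At 24 and 48 hours, measure the positive fraction, brightness and viable count, whose optima may differ. For sorting, calculate:

Yield per well = viable cells × positive fraction.

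Choose the lowest dose on the yield plateau. The number of wells required is the target cell number divided by the product of this yield and the sorter's recovery fraction. Sorting time follows from the total cell number and the event rate.

If yield remains short, test leaving serum in during transfection, which may add a few percentage points. Electroporation can do considerably better, with less immune induction. To see whether the cells are responding to the DNA, measure IFNL1 by RT-qPCR or secreted interferon lambda by ELISA at each dose and with lipid alone. Most downstream antiviral genes remain induced at low doses and distinguish them poorly.

Support for the dose effect is limited to one line, reagent and reporter, so the titration must use the actual construct. The immune mechanism is also unproven, since the altered ratio may itself improve the complexes.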